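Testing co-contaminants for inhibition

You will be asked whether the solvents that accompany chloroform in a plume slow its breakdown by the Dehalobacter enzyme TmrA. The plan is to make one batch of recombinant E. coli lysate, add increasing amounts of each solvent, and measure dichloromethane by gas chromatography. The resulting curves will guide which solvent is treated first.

The customary source of lysate is BL21(DE3), but its weak TmrA activity leaves little signal from which to measure a decline.

1. Express TmrA from pTrcHisA in DH5α. This choice of host alone gives roughly five times as much product.
2. Co-transform with pRSFDuet-BtuCEDFB. This B12 uptake helper about doubles cobalt loading and activity, even though the strain lacks T7 polymerase.
3. Add 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0, chill, seal, purge with nitrogen for an hour, and add cysteine, ammonium ferric citrate and 1 mM IPTG. The supplements provide material for the cofactors.
4. Harvest after 12 hours at 15 °C and lyse anoxically, to protect the enzyme. Pool the lysate so that every vial receives the same material.
5. Use 500 µL per filled 2 mL vial, with 50 mM Tris-HCl, 1 mM chloroform and 2 mM each of titanium(III) citrate and methyl viologen, which deliver electrons.
6. Sample while product is still rising steadily, since substrate exhaustion hides inhibition. Divide each rate by the chloroform-only rate, and rank the solvents at their plume concentrations.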